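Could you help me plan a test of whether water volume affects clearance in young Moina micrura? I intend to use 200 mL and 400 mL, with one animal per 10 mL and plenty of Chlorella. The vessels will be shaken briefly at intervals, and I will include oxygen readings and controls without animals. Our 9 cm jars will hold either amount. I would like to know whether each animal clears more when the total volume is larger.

Choose the dimensions before filling anything. Doubling the fill in those jars deepens the water from about 3 cm to about 6 cm, and deepening lowers Moina clearance. Gaining volume by widening at a fixed depth generally raises it. Your apparent volume effect could therefore depend on which dimension you enlarged. Matching oxygen and control counts will not reveal this.

1. Test both volumes at the same two ratios of water depth to internal diameter. For a cylinder holding V mL at ratio r, the diameter in centimetres is the cube root of 4V/(πr), and the depth is r times that diameter.

2. For a ratio of 0.4, use water about 8.6 cm wide and 3.4 cm deep for 200 mL, and 10.8 cm wide and 4.3 cm deep for 400 mL. For 0.7, use about 7.1 by 5.0 cm and 9.0 by 6.3 cm. Each doubling multiplies both dimensions by 1.26.

3. Write down the smallest clearance difference that would matter to you.

4. Start with six grazed and six animal-free vessels for each of the four combinations. Run them simultaneously, matching animal size and density, food, light and shaking, and keep the algae evenly suspended.

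5. Calculate clearance as V/(n × t) multiplied by ln(final control density/final grazed density), for n animals grazing for t hours.

6. Analyse volume, ratio and their interaction, with confidence intervals. Add replicates if an interval includes both no difference and one that matters.

Equal ratios have not been shown to equalise clearance, and absolute depth and width still change, so give the dimensions with every rate. If the volume difference is similar at both ratios, report it as holding across those shapes. If it is not, report the volume result separately for each shape.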